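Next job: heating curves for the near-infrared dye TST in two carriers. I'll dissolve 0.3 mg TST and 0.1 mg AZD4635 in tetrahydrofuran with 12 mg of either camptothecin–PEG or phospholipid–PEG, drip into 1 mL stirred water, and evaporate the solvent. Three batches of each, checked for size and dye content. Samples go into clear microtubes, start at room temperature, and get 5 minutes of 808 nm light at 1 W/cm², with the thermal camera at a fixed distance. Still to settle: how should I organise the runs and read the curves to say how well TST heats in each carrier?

The camera reports heat from anything that absorbs, so I first wonder how much would come from the water and tube. Water absorbs roughly 2% per centimetre at 808 nm, which at this irradiance gives roughly one or two degrees in five minutes, and clear plastic adds little. Up to 0.3 mg/mL of a near-infrared dye should give tens of degrees. The background wouldn't cancel exactly, because the dye shades the water behind it, but that error is a fraction of an already small number. Camptothecin, AZD4635 and the PEG carriers have no appreciable absorption there, so they shouldn't add to it.

What else differs between my two samples? The carriers may retain different amounts of TST and pack it differently, shifting its spectrum. My dye assay handles the loading, while packing is a real part of how the dye performs in each carrier. However, if both stocks absorb nearly all the beam, differences in absorption will be hidden. A spectrum of the intact particles will show whether I need to dilute, and an absorbance of roughly 0.5 to 1 across the illuminated path would be comfortable.

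So I'll go ahead, with all six batches at the same measured TST concentration and volume, alternating carriers and keeping the tube position, beam spot and camera region fixed. I'll include water and dye-free carriers, expecting nearly flat traces, and plot temperature rise against time, comparing initial slopes and five-minute rises across batches. The heating can be credited to TST, and the higher curve identifies the formulation that heats better per amount of dye under these conditions. If I also want conversion efficiency, I'll record the cooling curve to estimate heat loss and use the absorbance at 808 nm to account for the light absorbed.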